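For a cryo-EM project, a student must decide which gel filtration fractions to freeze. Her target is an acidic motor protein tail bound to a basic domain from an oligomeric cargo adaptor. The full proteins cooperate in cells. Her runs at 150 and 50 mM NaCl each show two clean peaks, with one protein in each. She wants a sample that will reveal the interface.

Charge-driven complexes that work in cells can dissociate on a column at just 10 mM NaCl.

**Which fractions should she freeze?** None qualifies yet. To minimize screening, she should dialyze and rerun in 20 mM HEPES, 5 mM NaCl, pH 7.2, seeking co-elution absent from single-protein runs.

**What if free adaptor sticks to the resin?** She should accept the loss, which proves nothing about binding.

**What must precede freezing?** Low salt promotes artifacts, so she needs column-free confirmation, such as native mass spectrometry in 5 mM ammonium acetate. These thresholds are thinly supported, so she should also test small salt increases.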